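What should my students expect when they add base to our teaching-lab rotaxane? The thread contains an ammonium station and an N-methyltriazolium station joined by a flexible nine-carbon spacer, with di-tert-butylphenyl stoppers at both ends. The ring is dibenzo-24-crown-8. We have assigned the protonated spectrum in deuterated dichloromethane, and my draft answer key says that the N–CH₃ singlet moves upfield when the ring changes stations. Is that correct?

Yes, keep the upfield answer. The time to reconsider it is when the crown carries a flexibly tethered porphyrin. In such compounds, the protonated form probably folds so that the porphyrin shields the unoccupied triazolium, and losing that contact on shuttling sends the methyl downfield.

Your ring is plain dibenzo-24-crown-8, so there is no porphyrin shielding to lose. The long, flexible spacer does not change that. Shifts from other undecorated shuttles are the right guide, and the methyl should become more shielded as the crown's benzene rings arrive beside it.

Have the students record spectra before and after deprotonation in the same solvent, then subtract each initial shift from the final one. They should obtain a negative change for N–CH₃. The triazolium C–H and its adjacent CH₂ should give positive changes as they interact with the crown oxygens, while the CH₂ groups flanking the former ammonium should give negative ones. Together these show that the ring has moved, and your key needs no conformer calculations.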